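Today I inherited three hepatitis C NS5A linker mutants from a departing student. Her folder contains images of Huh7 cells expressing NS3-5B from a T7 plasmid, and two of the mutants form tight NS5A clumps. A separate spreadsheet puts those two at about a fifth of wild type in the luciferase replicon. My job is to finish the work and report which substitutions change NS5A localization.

Data like these arise when someone sensibly uses a plasmid to take replication out of the comparison. However, NS5A can clump under T7 expression and still look normal in a replicon, so I need images of replicating cells.

Above all, I need equally weak, unrelated controls, ideally two domain II mutants. At imaging time I will divide luciferase by its four-hour reading, normalize to wild type's ratio, and confirm similarly reduced NS5A protein.

At 72 to 96 hours I will stain everything together, including wild type, a polymerase-dead control and phosphomimetics for any phosphosites. For random positive cells across independent experiments, I will score punctum distance to the nuclear edge separately from punctum number. Co-seeding distinguishably tagged wild-type and mutant cells will check for confluence effects.

If only the linker mutants clump, poor replication is an insufficient explanation. If the controls clump too, specificity remains open. If nothing clumps, I will report the effect as seen only from the plasmid. Labs have had mixed results here, so I will check reproducibility in our cells before writing.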